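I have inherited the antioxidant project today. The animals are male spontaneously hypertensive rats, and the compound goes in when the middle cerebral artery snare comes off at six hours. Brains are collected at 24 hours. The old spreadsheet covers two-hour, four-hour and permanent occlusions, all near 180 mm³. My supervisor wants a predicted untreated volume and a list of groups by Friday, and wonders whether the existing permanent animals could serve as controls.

Can I carry 180 forward? It only tells me that rescue is over by two hours. Late reflow can do its own harm, with no hint at four hours, so I should pencil in 1.5 times permanent, about 270 mm³. A compound that saved 60 mm³ would then leave 210 and look harmful beside the old controls.

I therefore need drug and vehicle groups both released at six hours, plus fresh permanent occlusions. Assuming an SD of 45 mm³, detecting that saving with 80 percent power at two-sided 5 percent takes 16 × (45/60)² + 1 = 10 rats per group, before exclusions.

I will watch for reflow, match anesthesia and feeding, and check glucose before release. For volume, I will sum contralateral area minus surviving ipsilateral area, times slice thickness, and record swelling separately, since residual edema could contribute.

The multiplier rests on limited evidence, and other labs do not consistently see the excess. I will pilot vehicle release against permanent occlusion before ordering the full cohort.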